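Purifying enzyme variants side by side is meant to reveal what each mutation does. Yet an ATP-splitting mutant can look unresponsive when prepared without ADP and responsive when prepared with it, possibly because ADP steadies fragile proteins. Identical handling can suit one candidate better than another.

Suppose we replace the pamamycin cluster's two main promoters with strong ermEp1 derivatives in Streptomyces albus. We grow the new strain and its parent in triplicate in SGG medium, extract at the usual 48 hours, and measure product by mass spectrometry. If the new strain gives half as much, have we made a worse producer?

Again, unlike candidates face one inherited condition, which flatters whichever it suits. Our strains correspond to the enzyme variants, and harvest time to the buffer. The parent peaks at 36 to 48 hours, so a slower strain would be underrated. We could conclude only that ours has less on day two.

In this system, nominally constitutive ermEp1 derivatives can postpone first product from about 12 hours to 24, and extend production by days. So sample both strains every 12 hours for at least 96, continuing until they level off, and compare their maxima. Then measure promoter timing and strength with reporters, and test balance with single replacements, because two strong promoters can also truly lower the total.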